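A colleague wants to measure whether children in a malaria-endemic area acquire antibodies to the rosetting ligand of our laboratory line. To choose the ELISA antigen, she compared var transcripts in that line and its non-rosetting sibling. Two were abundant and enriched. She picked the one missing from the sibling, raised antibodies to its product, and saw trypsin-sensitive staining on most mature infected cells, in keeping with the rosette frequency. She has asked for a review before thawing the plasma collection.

The plasma should stay frozen, because nothing yet shows that her antigen binds erythrocytes. If cells display two PfEMP1s, selecting rosettes enriches both, and a passenger can pass every check she made. Her survey would then measure responses to the wrong protein.

Her most important correction is to restore the discarded candidate and test the pair in parallel. Low expression in the sibling is entirely compatible with being the adhesin.

She should annotate both head structures, for ranking only. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ points toward rosetting, and DBLα2-CIDRα1.1 toward EPCR binding, although certain CIDRα1 variants also form rosettes. She then needs NTS-DBLα from each, plus each neighboring CIDR as a separate comparator and immunogen. Other domains can be deferred.

For binding, she should give uninfected erythrocytes an hour on ice with each protein, initially at 100 µg/ml, and read them by flow cytometry beside known rosetting and non-rosetting NTS-DBLα proteins. For disruption, she should raise IgG to each NTS-DBLα and treat rosettes with 0.1–100 µg/ml for an hour at 37°C, including IgG to an unrelated variant.

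Every antibody should also be used to stain both lines. Whenever two positive fractions sum to more than one, the excess is the minimum fraction recognized by both. CIDR antibodies, cross-adsorption and two-color staining will help separate cross-reactivity from co-display. That check matters because dual display has been suggested in very few lines and could be a culture adaptation.

The ELISA antigen should be the variant supported by staining, binding and disruption together. A nonblocking antibody alone does not clear a variant, but absent binding as well suggests a passenger. Should neither candidate bind, she must check folding and extend to further domains. If rosettes withstand five minutes in 5 µg/ml trypsin, she should consider a different adhesin family.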